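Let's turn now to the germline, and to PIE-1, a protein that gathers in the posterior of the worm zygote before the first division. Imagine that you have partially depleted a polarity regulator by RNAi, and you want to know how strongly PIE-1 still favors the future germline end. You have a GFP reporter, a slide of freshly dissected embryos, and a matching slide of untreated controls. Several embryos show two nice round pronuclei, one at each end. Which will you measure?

You can't tell from that description. You need to know whether the maternal pronucleus was already traveling when you lowered the coverslip. Before that, the embryo may still be setting up polarity, and now it must do so while being squashed. Healthy embryos generally cope. Weakened ones may respond unpredictably, so beautiful controls won't warn you.

Let the uterus house them through that step. Note the moment of mounting, stage right away with transmitted light, and take only embryos that were at pronuclear migration or later. Apply that to both groups before you look at GFP. Can you wait for a young one to get there? No, because it spends the wait under pressure. Open more worms.

Then photograph the midplane at nuclear envelope breakdown. For posterior enrichment, divide posterior by anterior intensity in fixed windows, after subtracting untagged-embryo background from each.

I am extrapolating here from a practical observation in one par-1 mutant. To find out whether your knockdown is sensitive, mount some early and some late, and compare averages and spread at that same landmark.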